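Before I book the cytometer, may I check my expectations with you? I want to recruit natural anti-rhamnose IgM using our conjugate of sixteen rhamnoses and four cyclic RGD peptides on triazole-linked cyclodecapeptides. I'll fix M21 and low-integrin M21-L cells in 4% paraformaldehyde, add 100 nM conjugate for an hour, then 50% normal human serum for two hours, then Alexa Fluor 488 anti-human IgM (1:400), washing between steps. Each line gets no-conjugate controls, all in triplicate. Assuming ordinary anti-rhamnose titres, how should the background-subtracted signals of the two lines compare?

M21 should be clearly brighter, with M21-L close to its no-conjugate background. The four RGD peptides should hold the conjugate on M21's abundant αvβ3 through the washes, and sixteen clustered rhamnoses give IgM the multivalent target it needs. M21-L will retain little conjugate, and subtracting each line's own control accounts for serum IgM binding directly to the cells.

Could IgM be recognising the peptide scaffold instead? That would need antibodies against a small synthetic structure at levels rivalling anti-rhamnose, one of the most abundant natural specificities, which is unlikely in normal serum. Any such binding would also follow the bound conjugate, so M21 would still come out higher. Go ahead and book it.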